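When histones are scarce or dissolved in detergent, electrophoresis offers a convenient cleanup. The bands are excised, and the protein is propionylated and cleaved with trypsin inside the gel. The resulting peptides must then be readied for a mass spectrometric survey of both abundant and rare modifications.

Extract without formic acid, and label the N-termini with phenyl isocyanate in a fume hood. For every 10 µl of peptides buffered at pH 8.5, use 3 µl of fresh 5% (v/v) reagent in acetonitrile, allowing 90 minutes at 37 °C. The recipe for solution digests, 1% for an hour, leaves gel extracts partly unlabeled, so rare marks may vanish as their signal divides. Do not rely on prolonging that weaker reaction. Because support for these conditions is limited, inspect spare material for unlabeled peptides, searching with the label as a variable modification.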